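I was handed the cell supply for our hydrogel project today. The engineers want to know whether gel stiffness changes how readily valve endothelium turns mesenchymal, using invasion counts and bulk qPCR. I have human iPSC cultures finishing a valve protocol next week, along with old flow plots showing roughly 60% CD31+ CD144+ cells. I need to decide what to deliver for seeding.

I could hand over all the double positives, but those markers cannot tell endocardium from vascular endothelium. Weak invasion might then just mean that a batch was rich in vascular cells.

So I need a marker to keep and a marker to reject. NPR3 comes to mind for keeping, but valve endothelium lacks it, and I would be throwing out the very cells they want. LEPR covers both valve and chamber endocardium. CLDN5 identifies the vascular cells to reject.

My gate will be live singlets, then CD144+, then LEPR+ CLDN5−, drawn against fluorescence-minus-one controls. I'll save the CLDN5+ cells for comparison gels.

The cells must stay alive, so I need extracellular epitopes. If my CLDN5 antibody can't stain intact vascular cells, a negative result means nothing.

This has only been shown in one line and protocol, so I'll rehearse on ours and check that ART4 and TMEM108 rise while PDGFB falls relative to the CLDN5+ tube. I'll tell the engineers they are getting fetal-like, endocardial-enriched cells whose valve identity still needs benchmarking.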